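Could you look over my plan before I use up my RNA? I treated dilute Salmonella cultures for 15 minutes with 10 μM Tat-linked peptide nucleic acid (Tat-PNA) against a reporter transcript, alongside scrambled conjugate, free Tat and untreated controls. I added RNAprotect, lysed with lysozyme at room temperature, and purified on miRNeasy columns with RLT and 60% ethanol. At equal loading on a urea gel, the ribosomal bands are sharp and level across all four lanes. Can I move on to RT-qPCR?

Yes, go ahead with the RNA you have. The trouble with Tat-PNA arises when treated cells are lysed in hot formamide, which can change the apparent size of 23S and 16S rRNA even after column purification. You opened your cells with lysozyme, so that cause is absent. Your gel also includes both intact conjugates, which are the samples that matter for judging the extraction, and they match the untreated lane. A second extraction would add nothing useful.

Treat the samples with DNase, measure their concentrations again and reverse transcribe equal amounts. Include reactions without reverse transcriptase and without template. Amplify the reporter along with reference transcripts that are stable under your conditions, using primers whose efficiency you have checked.

Normalize to those references, then compare the targeting conjugate with the scrambled one across independent cultures. The free Tat and untreated samples will show whether the carrier has an effect of its own. Measure the reporter protein as well if you can, because a PNA can block translation without greatly lowering the transcript level.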